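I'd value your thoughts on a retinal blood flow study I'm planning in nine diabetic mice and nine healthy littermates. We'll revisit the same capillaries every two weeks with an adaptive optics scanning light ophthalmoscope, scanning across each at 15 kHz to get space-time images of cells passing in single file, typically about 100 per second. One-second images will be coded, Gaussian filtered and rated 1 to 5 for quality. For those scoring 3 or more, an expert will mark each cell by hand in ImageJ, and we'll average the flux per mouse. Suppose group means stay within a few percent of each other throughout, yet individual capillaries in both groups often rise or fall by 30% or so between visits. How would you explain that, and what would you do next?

Your scan rate gives about 150 lines per passing cell at 100 cells per second, so temporal resolution is ample. Miscounting would have to reach dozens of cells per image to explain these swings, which is unlikely in good images. Random arrivals contribute more: Poisson statistics would give roughly 10% variation per count and 14% for the difference between visits. That could produce occasional 30% changes, but not frequent ones.

The larger issue is how little time one second represents. It covers several mouse heartbeats, so much of the pulse averages out, but capillary flux also varies over seconds to minutes as vessel tone changes, red cells partition unevenly at branches and leukocytes briefly obstruct flow. Two accurate counts minutes apart could plausibly differ by 30%, so such a difference across two weeks need not reflect a lasting change. Anaesthetic depth and temperature could add to this, although they would tend to move a mouse's capillaries together.

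I would also check what the quality threshold removes. A stalled capillary can look like a poor image, and excluding it could hide a diabetic effect. This matters only if such exclusions are reasonably common and differ between groups, which you can check from the rejected images.

My reading is that you are mostly sampling normal short-term fluctuation, with some counting noise. Largely independent rises and falls cancel in the averages, and their presence in healthy mice argues against diabetes as the cause. You would have no evidence of a change in mean flux in the sampled vessels. Next, record a subset of capillaries for 30 to 60 seconds, repeat this several minutes later, and compare the variation among one-second windows with that between visits. If they are similar, short-term fluctuation is sufficient, and you should average longer at each visit. Only excess variation between visits would suggest slower changes. Score stalls separately, retaining true zero flow.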